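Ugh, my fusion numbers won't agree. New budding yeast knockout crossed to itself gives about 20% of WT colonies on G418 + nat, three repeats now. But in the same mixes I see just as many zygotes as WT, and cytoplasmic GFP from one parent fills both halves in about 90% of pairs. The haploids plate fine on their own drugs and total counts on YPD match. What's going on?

Your best bet is a karyogamy defect. Colony counts measure cell fusion multiplied by outgrowth of the products, and your zygotes and GFP mixing put the loss after fusion. Unfused nuclei give haploid buds that die on double selection, even though the zygote carries both markers.

- Mate for 3 to 4 hours, fix in 70% ethanol and DAPI stain, scoring 100 budded zygotes alongside WT. Separated nuclei suggest failed congression, while touching but distinct nuclei suggest failed envelope fusion.
- If nuclei fuse normally, suspect poor diploid survival. Micromanipulate 30 zygotes onto YPD, then test survivors on both drugs. Haploid survivors point back to karyogamy.
- Cross to WT in both directions, since rescue would mean one good partner suffices. Some karyogamy mutants fail even with a WT partner.

Confirm by adding the gene back on a CEN plasmid, and check whether your deletion clips a neighbouring KAR gene. If DAPI is ambiguous, try a nuclear envelope marker.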